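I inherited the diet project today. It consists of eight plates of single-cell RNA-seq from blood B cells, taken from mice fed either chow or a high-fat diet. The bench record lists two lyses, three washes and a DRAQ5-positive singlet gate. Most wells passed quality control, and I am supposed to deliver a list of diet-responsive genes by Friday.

That gate cannot exclude a red cell travelling beside a B cell, so I should anticipate globin in perhaps two-fifths of wells. That figure is tentative, and I will check ours. Ignoring globin lets it distort expression, while deleting those wells wastes good cells. I will average log(normalised CPM + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, cut the histogram at its valleys and fit tier alongside diet. If it has no valleys, I will fit the score itself. Clear B cells with sufficient non-globin reads will stay in.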